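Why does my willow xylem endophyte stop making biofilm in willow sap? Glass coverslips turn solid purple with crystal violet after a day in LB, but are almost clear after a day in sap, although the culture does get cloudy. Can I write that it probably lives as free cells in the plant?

Not yet. Your coverslips lack the cellulose-rich vessel wall, and imitating it can raise coverage in sap severalfold. Cover them with 20 mg/mL carboxymethyl cellulose–dopamine plus 20 µL of 1 M NaOH per mL, leave overnight at 37°C, and rinse three times. Then compare the stained fraction of coated and bare glass in both media, keeping inoculum and time unchanged. Measure growth and include cell-free blanks, as the coating may hold dye. Evidence across species is thin, so run this comparison with independent cultures before drawing conclusions about your strain.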